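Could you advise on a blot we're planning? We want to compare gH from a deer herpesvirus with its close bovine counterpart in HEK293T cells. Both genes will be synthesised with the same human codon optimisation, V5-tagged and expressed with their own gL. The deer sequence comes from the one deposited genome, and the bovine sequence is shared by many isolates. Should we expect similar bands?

Codon bias is the usual worry, but optimising both genes alike largely deals with it. I'd pay more attention to the fact that one protein is known from a single reading of its genome. Whatever was misread will be built into your gene, and the supplier's quality control will certify it as correct. A small error that preserves the frame can leave a convincing, full-length protein that cells barely accumulate.

Your deer sequence is the uncorroborated one. If it carries a damaging error, its band could be much weaker, and you'd be tempted to call that biology. This happens with rhesus lymphocryptovirus gH, whose RefSeq version has a probable assembly error near residue 614, lacks a cysteine and expresses very badly. That is only one gene, so yours may well be sound, but similarity and matched constructs can't yet justify predicting equal bands.

Before ordering, sequence the deer gene from source DNA, preferably of the same strain. A RefSeq copy of the deposited genome doesn't count as a second reading. Align both translations with several homologues and examine every difference, especially mismatches clustered beside a gap, missing conserved cysteines and new prolines. At such sites, inspect the native DNA for insertions or deletions that shift and then restore the frame. Build the version supported by both your reads and conservation, then compare it with bovine gH using equal total protein and a dilution series.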